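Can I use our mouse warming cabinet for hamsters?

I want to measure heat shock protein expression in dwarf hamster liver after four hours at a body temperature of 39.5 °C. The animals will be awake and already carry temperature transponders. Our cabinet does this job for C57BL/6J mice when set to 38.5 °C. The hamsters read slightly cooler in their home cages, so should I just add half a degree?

No, begin well below the mouse setting. A cool resting animal can still run hot in a warm cabinet. C58/J mice are cooler at rest than C57BL/6J, yet they need only 33.5 °C air to sit at 39.5 °C, and 38.5 °C pushes them past 40 °C. If two mouse strains can be five degrees apart, you cannot assume another species will match.

Those values have limited support even in mice and establish nothing for hamsters. Ask your vet whether the target is tolerable, and agree on a removal threshold and a starting point, which may need to be below 33.5 °C.

Then try two or three animals, scanning every five minutes until the readings flatten and at least every twenty thereafter. Only when they flatten short of target should you go up, by 0.5–1 °C. Back off as the warmest approaches your upper limit, and remove and cool any that hits the threshold or shows distress. Collect experimental tissue once you have a setting that keeps every hamster in range throughout.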